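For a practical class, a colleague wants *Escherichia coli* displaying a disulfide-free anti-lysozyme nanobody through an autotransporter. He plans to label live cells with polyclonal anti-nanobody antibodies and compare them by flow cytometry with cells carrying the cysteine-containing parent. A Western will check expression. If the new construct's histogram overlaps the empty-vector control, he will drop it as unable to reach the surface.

The rejection rule asks too much of one antibody. When either paired cysteine of IcsA is changed to serine in *Shigella flexneri*, at least one polyclonal loses all staining of fixed cells, despite continued export and normal blots. A nanobody on live cells is a different case, so this is only grounds for checking, but the check is cheap.

He should incubate both strains intact, at 10^9 cells/mL in PBS and 37°C, with and without 20 µg/mL proteinase K. After adding an equal volume of SDS sample buffer, he should immediately heat them at 100°C for 15 minutes and blot. Above all, the digest must remove the parent's passenger while leaving a protease-sensitive periplasmic protein in both strains.

A triple FLAG near the passenger's C terminus provides confirmation. He can co-stain fixed, unpermeabilized cells with anti-FLAG and the polyclonal, each at 1:100.

I would accept failed export only if digestion requires permeabilization and neither tag nor medium shows export. With parent-like digestion and FLAG staining, he should keep the construct as displayed.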